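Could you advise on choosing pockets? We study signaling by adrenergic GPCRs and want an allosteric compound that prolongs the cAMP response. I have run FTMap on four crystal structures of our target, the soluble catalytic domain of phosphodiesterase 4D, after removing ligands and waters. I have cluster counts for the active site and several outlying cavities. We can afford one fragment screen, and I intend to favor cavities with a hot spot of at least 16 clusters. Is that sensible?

FTMap distributes a limited supply of probe clusters, so a pocket's count depends on what else in the structure attracts them. This becomes a concern in the seven-helix domain of a GPCR, where orthosteric and lipid sites take a share and real allosteric pockets often fall short of 16. For those targets, one shortlists by rank within each structure.

Although your biology involves GPCRs, the protein you mapped is a soluble enzyme domain. That is the kind of target for which the threshold was established, so use it as you intended.

Overlay the crystallographic ligands to identify the active site, then list the outlying cavities whose main hot spot reaches 16 clusters. Look for additional hot spots close enough for a growing fragment to reach. Compare the four structures to see which cavities stay open, and make sure none is an artifact of missing side chains or the cut ends of the construct. Direct your screen at the best qualifying cavity, and follow with an enzyme assay, since binding there need not change activity.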